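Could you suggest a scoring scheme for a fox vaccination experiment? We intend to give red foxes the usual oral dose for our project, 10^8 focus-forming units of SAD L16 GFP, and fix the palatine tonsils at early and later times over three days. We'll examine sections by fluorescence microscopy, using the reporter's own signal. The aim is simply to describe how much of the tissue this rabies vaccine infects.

Most people would begin by counting green cells, expecting reporter and viral antigen to coincide. Here they partly separate. On day 2, some cells have GFP with moderate nucleoprotein (N) staining, while others have stronger N and no detectable GFP. N also seems to predominate more on days 2 and 3, though that is judged by eye. Green counts could therefore understate later infection.

I'd stain for N and select candidates in that channel, a usable approach if not a proven gain in accuracy. Note each cell's GFP as a tentative indicator of active viral gene expression. Photograph early, late and uninfected sections identically, letting the uninfected ones set your thresholds. Then graph cell densities and the share of N-positive cells lacking GFP by day.

If that share is substantial or growing, add cell-type markers, because some of those cells might be debris or phagocytes with ingested antigen. Report those on their own, and score by N where the cells are intact epithelium with inclusions. If the share stays very small, go with GFP alone.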